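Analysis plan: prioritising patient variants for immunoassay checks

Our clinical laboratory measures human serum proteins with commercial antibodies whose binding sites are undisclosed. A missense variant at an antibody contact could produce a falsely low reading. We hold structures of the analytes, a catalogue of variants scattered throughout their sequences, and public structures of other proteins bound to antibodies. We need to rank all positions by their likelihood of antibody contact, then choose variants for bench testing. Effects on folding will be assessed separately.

Contact data arise when an antibody binds the outside of a folded protein and the complex is solved. Contacts therefore differ strongly in composition from the core, and only weakly from the remaining surface. Our ranking spans all positions, so we will retain buried residues in the background. Filtering them out would discard much of the useful contrast, and a separate exposure term would not fully replace it.

1. We will split the complexes by antigen homology and confine all fitting to training folds.

2. Residues within 4 Å of an antibody will count as epitope, and all others as background, without accessibility matching. After down-weighting redundant sequences and adding pseudocounts, we will calculate L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.

3. Using biological assemblies with antibodies removed, we will calculate S = Σ(1 − 0.8d/k)L over residues at Cα distances d up to k. We will search 4 to 28 Å, expecting a wide optimum, and omit sequence smoothing.

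4. Exposure E will initially be the negated neighbour count in the half-sphere facing the side chain. We will tune α in (1 − α)S + αE and select the exposure measure by combined performance, anticipating only a small gain.

5. We will compare S, E and the blend on identical folds, excluding each antigen's other known epitopes from its negatives. AUCs will be calculated per antigen, averaged within families and paired by family. A filtered table must win this comparison to be adopted.

6. After inspecting confident false positives for missing subunits, glycans or membrane, we will score the analytes and send variants at the highest-ranked positions for testing.

These scores partly reflect surface location and do not establish assay interference. If the shortlist is later restricted to exposed positions, the best background is uncertain, and we will compare both tables by surface-only AUC.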